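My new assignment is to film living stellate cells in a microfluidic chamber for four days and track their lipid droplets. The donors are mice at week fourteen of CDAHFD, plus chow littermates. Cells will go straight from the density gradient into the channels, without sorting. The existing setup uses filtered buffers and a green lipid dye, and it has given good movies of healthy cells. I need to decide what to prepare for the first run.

Fourteen weeks of CDAHFD means the tissue itself may bring bacteria into my channels. They probably reach the liver from the gut, so filtered buffers and a clean record with healthy donors offer little reassurance. Skipping the sorter changes none of this.

I will put penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) into the enzyme mix, each wash, the gradient and any staining or loading solution. Only the opening EGTA flush goes without. The medium reservoir gets antibiotics too, because some bacteria may survive. Effects on days of culture are uncertain, so littermate cells get the same exposure.

My first run will have one diet mouse, one chow mouse and a buffer-only channel, each with its own reservoir and a daily inspection. Growth in the diet channel alone would send me to liver 16S qPCR.

I also need unstained images and a different dye, since these livers yield fragile, enlarged cells whose abundant droplets already glow green. They appear to be stellate cells, but I will finish with desmin, CD45 and F4/80 staining to check for macrophages.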